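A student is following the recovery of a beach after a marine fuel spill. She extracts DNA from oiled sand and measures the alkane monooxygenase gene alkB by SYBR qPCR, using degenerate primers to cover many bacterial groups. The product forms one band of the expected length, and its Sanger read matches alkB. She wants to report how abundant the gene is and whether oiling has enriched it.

**1. Her primers must miss some variants. Is her count therefore a minimum?**

No, it may be inflated. Degenerate primers can copy unrelated genes, and SYBR reports all double-stranded product. Similar lengths share a band, and individually rare sequences vanish in a Sanger trace, so both checks can pass even when most distinct sequences are not identifiable as alkB.

**2. How can she learn what she counted?**

She should assay unoiled sand from the same beach, then deep-sequence high, low and unoiled products. After merging and filtering reads, she clusters them at about 97% identity and searches a general nucleotide database. Candidates need 70% identity and coverage against known alkB as a starting screen, followed by annotation and tree checks.

**3. What would support enrichment?**

The excess over unoiled sand should survive multiplying each count by f = target reads / total filtered reads, with unresolved reads counted first as non-target and then as target. This only tests sensitivity, because library preparation shifts proportions. If the excess disappears or f is low, she should redesign the primers around confirmed local sequences and retest.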